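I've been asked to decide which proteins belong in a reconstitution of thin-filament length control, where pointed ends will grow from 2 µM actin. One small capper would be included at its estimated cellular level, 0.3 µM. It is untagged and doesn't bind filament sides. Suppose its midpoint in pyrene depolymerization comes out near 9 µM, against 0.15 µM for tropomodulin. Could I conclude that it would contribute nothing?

I would be measuring a process running one way and ruling on what happens when it runs the other. Keeping units from leaving a structure and keeping new ones from joining are separate jobs, and an inhibitor can be poor at one while excelling at the other.

Here my number would describe subunits leaving, whereas the reconstitution depends on subunits joining. Treating 9 µM as an affinity, I'd calculate about 3% occupancy and leave the protein out. If its midpoint against growth were 50 nM, that same 0.3 µM would deliver about 85% of its maximal effect, and I'd have omitted a major regulator.

That is a real possibility. Certain cappers inhibit elongation at concentrations roughly 100 to 250 times below those that slow depolymerization, for unknown reasons. The evidence covers only one family in vitro, so mine could still be weak at both. But even without side binding, a 60-fold deficit in depolymerization leaves room for it to beat tropomodulin on growing ends.

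Before deciding, I'll incubate seeds (0.8 µM F-actin, 8 nM capping protein) with the capper from low nanomolar to micromolar concentrations, add 2 µM monomer (8% pyrene-labeled), and fit initial slopes. Tropomodulin gets the same series. I'll normalize to capper-free controls and drop the protein only if this curve shows little inhibition at 0.3 µM.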